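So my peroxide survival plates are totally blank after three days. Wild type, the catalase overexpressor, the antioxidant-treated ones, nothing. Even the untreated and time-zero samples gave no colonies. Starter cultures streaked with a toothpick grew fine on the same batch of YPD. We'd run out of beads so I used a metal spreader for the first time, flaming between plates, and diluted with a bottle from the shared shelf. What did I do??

My best bet is that the spreader was too hot, since metal holds enough heat after flaming to kill the cells. Blank untreated controls alongside healthy streaks point to dilution or plating, so the suspects are:

- The spreader hadn't cooled. Dip it in ethanol, just burn that off, wait 20 to 30 seconds and touch it to bare agar before spreading. Disposable spreaders avoid the problem.
- The shared bottle held something lethal, such as ethanol or concentrated buffer. Replace it with fresh sterile water or 1x PBS.
- You overdiluted. Yeast at OD600 1 is roughly 10 to 30 million cells per mL, so 100 µL of a 1:10,000 dilution should give 100 to 300 colonies.

Before repeating the assay, dilute an untreated culture in both the shared liquid and fresh water, and leave it for as long as your samples sat. Spot 5 µL of each tenfold dilution without spreading, then spread some from the water series as you did before. In two days, growing spots with blank spread plates implicate the spreader, while growth only from water implicates the bottle. If everything grows, recheck your original dilutions.

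If you still have the old dilution tubes, spot those too, though only as a diagnostic. You can also run the whole survival assay as spots, which needs no spreader.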